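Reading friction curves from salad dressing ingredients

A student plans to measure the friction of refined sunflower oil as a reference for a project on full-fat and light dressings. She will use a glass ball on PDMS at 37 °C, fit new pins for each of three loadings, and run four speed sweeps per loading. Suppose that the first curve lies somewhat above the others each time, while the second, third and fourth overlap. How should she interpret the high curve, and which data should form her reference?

The high curve can be read as ordinary running-in of new surfaces.

An opening sweep needs more care when the sample is a thickened emulsion. In some mayonnaises, friction falls with successive sweeps of one loading, proportionally more at reduced fat, and removing the first can conceal most of the difference between products. Such samples call for a separate look at each sweep number.

Refined sunflower oil, however, is a stable single-phase liquid. It has no droplets or thickened structure to alter, and essentially no protein or polysaccharide to leave behind. The high curve appears with every loading because every loading begins on new pins. The agreement of the next three curves shows that the contact has then settled, and a settled contact is what a reference measurement should describe.

The student should therefore follow normal practice and discard the first sweep, noting this in her methods. She should average sweeps two to four at each speed to obtain one curve per loading, and report the mean and standard deviation of those three curves as her reference.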